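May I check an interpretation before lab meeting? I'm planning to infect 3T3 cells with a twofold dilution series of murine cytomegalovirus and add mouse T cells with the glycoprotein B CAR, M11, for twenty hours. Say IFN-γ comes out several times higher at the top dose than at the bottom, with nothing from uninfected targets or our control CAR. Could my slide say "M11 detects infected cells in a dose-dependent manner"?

That wording would claim too much. Free virions carry glycoprotein B and by themselves draw dose-dependent IFN-γ from M11 cells in culture. Your controls would be blank whether particles or infected cells were responsible.

Add wells without 3T3 cells, giving 50,000 T cells medium or purified virions at a multiplicity of infection of 0.5–8 for 24 hours. Compare M11, control-CAR and non-transduced cells. Title the slide "M11 responds to infected cells, free virus or both", and add the recognition claim once you have surface glycoprotein B staining together with specific lysis of infected cells.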